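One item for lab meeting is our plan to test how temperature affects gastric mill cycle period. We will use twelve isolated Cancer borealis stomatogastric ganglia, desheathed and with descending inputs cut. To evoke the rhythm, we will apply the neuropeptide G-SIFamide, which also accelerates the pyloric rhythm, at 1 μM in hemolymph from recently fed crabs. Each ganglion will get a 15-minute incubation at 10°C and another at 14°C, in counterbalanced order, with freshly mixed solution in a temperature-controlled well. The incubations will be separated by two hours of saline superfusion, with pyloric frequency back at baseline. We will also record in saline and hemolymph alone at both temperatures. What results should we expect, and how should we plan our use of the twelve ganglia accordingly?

The easy expectation is a shorter period at 14°C. With a typical Q10 of about two, four degrees would cut it by roughly a quarter. But pairing requires each ganglion to produce a comparable rhythm twice, so let's see what could prevent that.

Could warming itself abolish the rhythm? Both temperatures are ordinary for this crab, so I doubt it. Hemolymph peptidases could destroy peptide faster at 14°C, but fresh mixing and short incubations limit that difference. Hemolymph could also act on its own, which our controls would reveal.

That leaves whether a ganglion is the same after its first exposure. Our evidence for recovery is pyloric frequency returning to baseline. Yet that only shows that the ongoing effect on one circuit has faded. It doesn't show that the gastric mill neurons can respond again, since a desensitized ganglion would also sit at baseline. None of the peptide-free controls tests this.

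Would a modest loss of sensitivity matter? From my background knowledge of this system, 1 μM is marginal for evoking the gastric mill rhythm in saline, and fed hemolymph strengthens its action. With descending inputs cut, there is little other drive. A lasting change could therefore leave the graded pyloric acceleration largely intact while dropping the gastric mill below its threshold for cycling. Counterbalancing would spread that loss across temperatures, but it can't supply a period for a rhythm that never occurs. We could use all twelve ganglia and obtain very few pairs.

So I expect rhythms in most first applications, probably faster at 14°C, and weaker or absent rhythms in second applications at either temperature. That failure is a risk I can't establish from these facts, though I think it likely enough to design around.

Let's randomize six ganglia to each temperature for their first peptide exposure, using one hemolymph pool, and make that between-ganglion comparison the primary analysis, accepting that it could miss a small effect. The second incubation can remain as an exploratory test of repeatability, but our temperature conclusion should rest on first exposures.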